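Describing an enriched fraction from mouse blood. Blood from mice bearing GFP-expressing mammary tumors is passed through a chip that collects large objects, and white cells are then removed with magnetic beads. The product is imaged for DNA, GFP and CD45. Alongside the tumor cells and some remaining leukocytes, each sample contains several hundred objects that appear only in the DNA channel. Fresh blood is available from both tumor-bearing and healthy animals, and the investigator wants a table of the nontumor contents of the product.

A DNA signal does not establish that a whole cell is present. Bare nuclei can be large enough to enter the collected fraction, and they offer no cell surface antigens to beads or staining antibodies. They can form the largest background class, well ahead of erythroblasts, so extending the antibody panel alone may leave about half the table blank. Give them a stain of their own.

1. Add fluorescent concanavalin A, which binds mannose-containing glycans of the nuclear envelope. Choose a label distinguishable from GFP. Combine it with DRAQ5, mouse leukocyte markers including CD45, CD41 and TER-119, the usual mouse substitute for glycophorin A staining. Collect brightfield images too.

2. Titrate the lectin on intact mouse cells and deliberately isolated nuclei, and set a threshold between them. Cell surfaces can also bind it, and permeabilization exposes internal membranes. If fixation is needed, try staining first and confirm that the separation persists.

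3. Remove GFP-positive events from the analysis. Score lectin-positive events as bare nuclei, leukocyte-marker-positive events as leukocytes and TER-119-positive events as erythroblasts. Megakaryocytes require continuous CD41 membrane staining and suitable morphology, since CD41 dots indicate attached platelets. Each class must be below threshold for the other three stains. Other patterns remain unclassified and may include tumor cells that have lost GFP.

4. Divide each count by the milliliters of input blood, and separately by the total of DNA-positive, GFP-negative events.

5. Verify that the scored nuclei have no cytoplasm in brightfield, and treat blood from healthy mice identically.

These four classes can cover more than 90% of background, but that expectation rests on limited human material and may not transfer to mice or another size cutoff. Calculate your own coverage, and revisit staining and thresholds before pursuing rare lineages if it is much lower. The stain cannot tell where the nuclei came from or whether handling released them.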